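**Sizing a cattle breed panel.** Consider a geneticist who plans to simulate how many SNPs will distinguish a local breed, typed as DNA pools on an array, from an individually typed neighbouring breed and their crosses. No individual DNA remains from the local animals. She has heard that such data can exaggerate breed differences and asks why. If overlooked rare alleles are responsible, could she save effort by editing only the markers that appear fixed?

The cause is only partly understood. Independent random error raises expected Fst, but its share is unknown. Missed rare alleles are one possibility, and distortion across all frequencies is another, which her shortcut would leave largely untouched.

She should therefore treat every marker as a precaution. After changing 0 and 1 to 0.025 and 0.975, she replaces each local frequency f with the first Beta(200f, 200(1 − f)) draw nearer the neighbouring breed's, lowering the 200 until Fst falls about 7%. She then chooses enough SNPs to pass with and without adjustment, and in herds unused for selection.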